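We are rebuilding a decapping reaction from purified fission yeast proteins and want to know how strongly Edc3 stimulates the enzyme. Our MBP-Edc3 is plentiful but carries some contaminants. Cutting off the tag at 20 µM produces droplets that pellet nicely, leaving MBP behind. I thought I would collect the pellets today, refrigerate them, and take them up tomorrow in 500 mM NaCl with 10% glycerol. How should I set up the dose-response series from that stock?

Your dose-response curve depends on getting that pellet back into solution, so settle this first. Budding yeast Edc3 condensates withstand salt and glycerol but dissolve in arginine, and they become harder to dissolve over a day. If yours behave similarly, tomorrow's stock would contain little soluble Edc3 and would look like a weak activator. Modest dilution is unlikely to rescue a protein that may condense below 1 µM. The evidence is limited to imaging of a few proteins, so test your ortholog as follows.

1. Cut a small portion in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. In the first hour of condensation, bring aliquots to 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at matched protein concentration. Try your salt and glycerol buffer too.
2. Check for droplets, centrifuge, and run a gel. Recovery is the Edc3 signal in the supernatant divided by its signal in the same volume before spinning. Pick the smallest dose that returns almost all of it.
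3. Prove that a trial pellet redissolves at your intended stock concentration, which may take more arginine.
4. Cleave the batch without additive, pellet promptly, rinse briefly, and resuspend at once in the chosen buffer. Do not store the pellet. Clarify with the additive present, and hold every fraction until a gel locates Edc3.
5. Measure the clarified stock's concentration and run the assay that day. Make serial dilutions in the stock buffer and add equal volumes to all reactions, including the one without Edc3.
6. Include an enzyme control without arginine, and repeat the series at a second residual level, since arginine may affect catalysis or binding. Inspect the reactions, as droplets can return when it is diluted.
7. Check for aggregates and compare activity with Edc3 that never condensed, such as a portion cleaved in arginine. Then plot fold stimulation against the measured Edc3 concentration.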